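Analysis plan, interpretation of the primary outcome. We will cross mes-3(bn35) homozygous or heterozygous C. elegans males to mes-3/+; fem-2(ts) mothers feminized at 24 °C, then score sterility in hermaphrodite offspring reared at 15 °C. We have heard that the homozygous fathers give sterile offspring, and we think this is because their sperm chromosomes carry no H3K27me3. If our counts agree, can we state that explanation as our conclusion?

We can offer it only as the likely explanation. With these mothers, homozygous fathers sire mostly sterile hermaphrodites, heterozygotes included, whereas genetically identical offspring of heterozygous fathers are mostly fertile. That contrast establishes the father's lack of MES-3 as the cause, but it does not prove that the missing sperm mark transmits the defect. We will therefore compare the two kinds of father within each offspring genotype, attribute excess sterility to paternal MES-3 loss in this maternal background and temperature regime, and describe absent sperm H3K27me3 as its probable carrier.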